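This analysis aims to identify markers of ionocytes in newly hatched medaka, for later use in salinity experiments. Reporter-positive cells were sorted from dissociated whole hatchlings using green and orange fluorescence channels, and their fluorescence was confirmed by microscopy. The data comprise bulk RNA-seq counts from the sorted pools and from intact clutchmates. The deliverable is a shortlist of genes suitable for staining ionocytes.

Fold change alone will not determine the shortlist. Digestive cells can pass both fluorescence checks, and their abundant, organ-exclusive transcripts can outrank genuine markers. Whether this occurs in these medaka is unknown, so we will annotate leading genes by tissue. Any block of pancreatic enzymes or other single-organ products will be set aside, together with genes tracking it across pools. We will then locate established ionocyte-restricted genes and select candidates down to at least their ranks, however low. Marker status will require in situ hybridization in intact hatchlings.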